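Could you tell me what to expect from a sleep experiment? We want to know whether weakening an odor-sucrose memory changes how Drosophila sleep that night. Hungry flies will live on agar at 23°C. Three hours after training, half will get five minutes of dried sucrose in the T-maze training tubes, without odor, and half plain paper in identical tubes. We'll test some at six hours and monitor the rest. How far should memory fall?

Most people would ask whether the extra handling disturbs memory, but your plain-paper flies make the same trip, so that is covered. I would look instead at the assumption that a reward is the same treatment wherever it is delivered. An animal meets a reward together with a place and its smells, and these can decide whether the encounter changes an earlier memory at all.

Your reward is sucrose and your place is the maze tube, and with that combination you should expect no detectable fall. You would be monitoring two groups that remember about equally well. Similar sleep might persuade you that weakening memory has no consequences, while any difference would be credited to a weakening that never occurred.

Sucrose alone does reduce learned approach when flies meet it in an agar vial like their housing. Nobody knows why. It isn't simply a matter of getting away from the training site, since vials also work for flies trained in vials. You are right to leave out odor, because a novel one given with the sugar protects the memory even there.

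Prepare 25 ml vials with 3 ml of 1% agar, lining half with dried-sucrose paper and half with plain paper. At three hours, tip the groups in for five minutes, in parallel, and then return them to sugar-free agar. Before interpreting the sleep records, use your six-hour test to confirm that the controls still remember and the sugar group scores lower.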